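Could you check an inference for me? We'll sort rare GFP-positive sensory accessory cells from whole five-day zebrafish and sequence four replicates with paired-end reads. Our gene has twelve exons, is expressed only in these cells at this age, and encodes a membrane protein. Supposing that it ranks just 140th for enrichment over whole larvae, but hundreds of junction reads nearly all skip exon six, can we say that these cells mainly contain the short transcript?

Whenever fluorescence alone selects cells from a whole body, other glowing cells may be collected and their RNA misassigned. At this age, pancreatic enzymes can fill the top of an enrichment list and push good markers far down, probably because digestive cells slip through the gate. That may well happen in your sort.

To distort a splice ratio, however, the intruders would have to supply transcripts of that same gene, and yours is made only by accessory cells. Pancreatic RNA could lower its rank and take up some reads, but it would add to neither splice form.

So yes, you could say that. Count the junction reads that include and skip the exon, and report the proportion for each replicate in the ordinary way.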